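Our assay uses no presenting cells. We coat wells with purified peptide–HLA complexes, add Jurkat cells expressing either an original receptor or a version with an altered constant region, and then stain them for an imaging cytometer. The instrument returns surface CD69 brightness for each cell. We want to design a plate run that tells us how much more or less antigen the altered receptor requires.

The design follows from how a cell becomes bright. Engaged receptors generate a signal, the signal drives CD69 production, and surface CD69 builds until it approaches a plateau. An image records the amount accumulated, whether the ligand sat on a cell or on plastic.

During the build-up, a more efficient receptor puts its cells ahead. Once those cells near the plateau, they gain little more, while the slower cells keep gaining. The lead therefore shrinks with time. By the next day, a coating dose that once separated the receptors can give matching images, even if one initially needed some ten times more antigen. The informative images are the early ones, which leads to these steps.

1. Verify comparable surface CD3 and ligand binding per unit of CD3, so that neither explains a lead.
2. Plan on a 4-hour stimulation. That timing has little evidence behind it and may shift on coated plastic, so first image plates stopped at 2, 4, 6 and 20 hours. Keep a time when the leading line has cleared background and is still brightening.
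3. Coat triplicate wells with serial dilutions of the complex and seed equal cell numbers.
4. Add ligand-free wells and receptor-negative cells to define background, plus anti-CD3-coated wells for each line.
5. End all wells together at the early time. Anti-CD3 responses accumulate too, so only an early match is reassuring about general signalling capacity.
6. Stain for viability, CD3 and CD69, and measure brightness and the positive fraction among live cells.
7. Find the coating concentrations giving the same submaximal response, and calculate altered ÷ original. A value above one means that the altered receptor is less sensitive.

If the ratio is near one, look earlier or assay CD3ζ phosphorylation before declaring the alteration neutral.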